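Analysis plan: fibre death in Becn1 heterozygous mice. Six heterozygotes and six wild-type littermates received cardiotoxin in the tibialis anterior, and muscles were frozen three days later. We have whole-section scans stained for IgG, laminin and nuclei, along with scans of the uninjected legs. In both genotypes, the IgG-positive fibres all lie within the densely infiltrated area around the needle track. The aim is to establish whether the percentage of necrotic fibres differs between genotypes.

Necrosis will be scored by conventional IgG counting. This can overstate death when fibres become permeable yet survive, as appears possible in injured muscle with reduced autophagy. The sign is a field of positive fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate. Here, uptake is confined to the infiltrated lesion in both genotypes, so no separate category is needed.

A blinded scorer will set thresholds from each genotype's uninjected legs and calculate 100 × IgG-positive fibres / all fibres in the section. Genotypes will be compared using one value per mouse.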